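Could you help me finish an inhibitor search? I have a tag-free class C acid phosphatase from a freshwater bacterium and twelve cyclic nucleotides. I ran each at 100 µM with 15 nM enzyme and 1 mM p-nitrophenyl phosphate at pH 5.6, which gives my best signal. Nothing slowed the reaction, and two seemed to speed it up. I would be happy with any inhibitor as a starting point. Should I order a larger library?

First rerun all twelve at pH 5.6 and in Tris at pH 8, with matched salts. Your best signal may come where inhibition is hidden, and an acidic stimulator can become an alkaline inhibitor. Evidence for that switch is slim, so give your two stimulators a dose series in both buffers.

If pH 8 is slow, add enzyme or time while staying linear. Stop with NaOH, read at 405 nm, subtract blanks and divide by each buffer's own vehicle rate. Keep anything that reproducibly inhibits in either, and only then consider buying more.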